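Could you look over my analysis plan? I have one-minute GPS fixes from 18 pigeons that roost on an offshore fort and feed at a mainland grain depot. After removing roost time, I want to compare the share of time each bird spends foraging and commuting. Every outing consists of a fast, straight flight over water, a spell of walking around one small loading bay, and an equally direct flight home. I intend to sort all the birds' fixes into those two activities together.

Go ahead with two states. A pooled model undercounts search when animals also meander loosely around patches, because that movement can be assigned to transit by different amounts in different individuals. That would call for comparison with a model containing a second search state. Your pigeons fly directly to one bay, so there is no intermediate movement to misassign.

Fit a pooled two-state hidden Markov model with gamma steps and wrapped Cauchy turns, using about 25 starts. Inspect the decoded tracks as usual, then compare each bird's proportion of putative foraging time.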